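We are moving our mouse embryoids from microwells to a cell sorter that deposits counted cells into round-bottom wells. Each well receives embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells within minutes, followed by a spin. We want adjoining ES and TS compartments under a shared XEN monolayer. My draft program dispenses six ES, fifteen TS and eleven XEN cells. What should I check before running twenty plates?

Each final structure records a competition during its first day, when XEN and TS both attach to the ES cluster. XEN binds more strongly, so TS keeps its place only if XEN is too scarce to cover that cluster. Your sorter could faithfully deliver too many to every well: eleven may enclose ES and strand TS outside. Cells then lose mobility, making later repair unlikely.

Run a pilot first. Keep six ES and fifteen TS cells, and program three, five, seven or eleven XEN cells, with five as the leading candidate. Check the delivered counts under the microscope.

Stain the three lineages on days 1 and 3. Early gaps in the XEN covering are expected, but early closure around ES is a warning. Use a count that gives direct ES–TS contact and a day 3 monolayer around both.

No precise cutoff is established, and findings differ between labs. Verify the dose effect in the pilot, and check with one-hour doublet contact angles that your lines favour XEN–ES over ES–TS adhesion.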